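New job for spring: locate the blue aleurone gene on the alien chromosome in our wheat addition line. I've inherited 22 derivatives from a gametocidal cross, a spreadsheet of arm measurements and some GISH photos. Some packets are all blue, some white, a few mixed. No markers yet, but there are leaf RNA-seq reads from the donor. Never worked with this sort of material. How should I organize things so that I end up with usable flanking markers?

Treat it as deletion mapping: find the segment every blue line retains and the white lines lack. First sow about six seeds per packet, separating colors and keeping reserves. Mixed packets probably reflect an unstable or segregating alien chromosome. Extract each plant individually, bag its heads and score its grain.

Meanwhile, assemble the donor reads, align them to wheat and design about 30 donor-specific PCR markers, starting with group 4, where known blue aleurone genes lie. The gene needn't be expressed in leaf. Keep markers that amplify donor and addition line but not the wheat parent.

Order breakpoints by marker loss across all lines, using the measurements and photos as rough checks. Broken chromosomes occasionally retain a hidden distal fragment, so call a marker or the gene proximal to a breakpoint only if lines broken farther out also carry it. Whites lacking all alien chromatin tell you nothing about position. Add markers between the closest blue and white breakpoints, then confirm those lines by GISH and progeny testing.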